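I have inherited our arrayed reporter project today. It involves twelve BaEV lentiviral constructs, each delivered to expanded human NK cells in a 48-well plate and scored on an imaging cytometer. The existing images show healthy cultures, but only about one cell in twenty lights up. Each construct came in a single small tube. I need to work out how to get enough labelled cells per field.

My first instinct is a bigger dose, but I could empty those tubes for a modest gain. The more useful variable is viscosity. These cells transduce best near 3 cP, and our medium is around 0.8. Closing that gap could give me fivefold or more, whichever instrument does the counting.

I need methylcellulose of about 56 kDa, dissolved at 3% in basal medium. Because grades differ, I will run dilutions from 0.1 to 0.8% through a capillary viscometer at 37°C. Multiplying each flow time relative to water by 0.69 gives cP, and interpolating the logarithms gives my target percentage.

A 400 µL well then takes 400 × target percentage / 3 microlitres of stock. Cells, vector and IL-2 (100 U/mL final) must fit within that total. I will skip commercial enhancers, which contribute nothing further, and wash at 24 hours.

I cannot assume this transfers perfectly to our plates. One construct goes first, unthickened and at 2, 3 and 5 cP, with matched donors. Live positive counts on day nine will decide.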